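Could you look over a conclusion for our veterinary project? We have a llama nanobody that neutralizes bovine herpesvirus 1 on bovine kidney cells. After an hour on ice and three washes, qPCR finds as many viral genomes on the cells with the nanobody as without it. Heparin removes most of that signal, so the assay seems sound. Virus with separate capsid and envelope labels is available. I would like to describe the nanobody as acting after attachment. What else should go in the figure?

Your binding step never left the ice, where herpesviruses may mostly just tether to heparan sulfate. Heparin validates only that stage. An inhibitor that looks inert there can halve the particles retained at 37°C, although how often is unknown.

Add virus pretreated with nanobody or an inactive counterpart directly at 37°C. After 20 minutes, switch to medium containing the same treatment, and fix 100 minutes later. Count all particles per cell without protease stripping, then separately score the fraction of capsids lacking envelope. Claim a purely post-attachment block only if the warm total holds up.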